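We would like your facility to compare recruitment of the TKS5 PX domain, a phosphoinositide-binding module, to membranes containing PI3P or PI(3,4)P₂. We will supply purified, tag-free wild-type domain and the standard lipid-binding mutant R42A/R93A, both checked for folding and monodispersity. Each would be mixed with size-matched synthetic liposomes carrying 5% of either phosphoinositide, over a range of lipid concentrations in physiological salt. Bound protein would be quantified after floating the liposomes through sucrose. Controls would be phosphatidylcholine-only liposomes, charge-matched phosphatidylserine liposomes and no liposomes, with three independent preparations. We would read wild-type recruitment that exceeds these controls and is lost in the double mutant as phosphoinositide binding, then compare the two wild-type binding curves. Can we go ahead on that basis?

The thing to work out is whether protein could reach the top of your gradient, and seem to prefer one lipid, without recognising a phosphoinositide.

Plain electrostatic attraction is the strongest candidate. PI(3,4)P₂ carries more negative charge than PI3P, and replacing two arginines makes the protein less positive. A domain that merely liked acidic surfaces could therefore favour PI(3,4)P₂ and lose binding when mutated, so the mutant alone would not settle the matter. However, such a domain should also bind the charge-matched phosphatidylserine liposomes, and you require recruitment above that level. Phosphatidylserine does not reproduce the concentrated charge of a bisphosphate headgroup, so another bisphosphate might recruit equally well. That would matter for a claim of unique specificity for PI(3,4)P₂, but it does not affect which of your two lipids recruits better.

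Could aggregation or carryover imitate binding? Aggregates generally sink in sucrose, the no-liposome sample measures contamination of the top fraction, and phosphatidylcholine alone reveals general membrane stickiness. A dimerising tag could make feeble binding look strong, but your protein has no tag. Misfolding could explain an inactive mutant, but you have checked folding and monodispersity.

That leaves a difference between the curves caused by the vesicles or the separation. Matching size and mole fraction deals with curvature and headgroup density, while independent preparations make one poor batch an unlikely explanation. The titration also prevents a single saturating concentration from hiding a preference. Some protein may dissociate during the spin, which is why flotation gives apparent affinities and can miss weak interactions. Your proposed reading, though, rests on positive recruitment compared under identical conditions, and does not need a true equilibrium constant.

I cannot tell you beforehand which lipid will win, but I am confident that the plausible false positives would show themselves in controls you already have. Yes, we can go ahead on that basis, with the design as written.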